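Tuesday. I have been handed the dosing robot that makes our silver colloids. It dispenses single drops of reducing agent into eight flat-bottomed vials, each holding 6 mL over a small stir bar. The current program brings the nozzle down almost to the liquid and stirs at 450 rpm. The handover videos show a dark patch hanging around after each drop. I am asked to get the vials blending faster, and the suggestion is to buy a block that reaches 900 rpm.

Before ordering anything, I should look at that nozzle position. Doubling the speed might mix three to five times faster, but letting the drop fall three or four centimetres could give five to eight times, and costs one edited coordinate. Perhaps a gently placed drop stays on top while a falling one reaches the circulation. That explanation is unproven, and those rough factors may not carry over to flat vials.

I also cannot test height at one speed and generalise, because with sluggish stirring the fall may achieve nothing. I will program gaps of 0, 2 and 3.5 cm above the liquid, each at 200, 325 and 450 rpm, with four repeats.

For timing, I will drop equivalent base into acidified indicator and film it backlit at 240 frames per second. My endpoint is when the standard deviation of normalised green intensity, within a fixed region, gets 95% of the way to its final value. Differences within the scatter count as ties. Then I will check real colloids for size, polydispersity and yield, since quickest may not be best.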